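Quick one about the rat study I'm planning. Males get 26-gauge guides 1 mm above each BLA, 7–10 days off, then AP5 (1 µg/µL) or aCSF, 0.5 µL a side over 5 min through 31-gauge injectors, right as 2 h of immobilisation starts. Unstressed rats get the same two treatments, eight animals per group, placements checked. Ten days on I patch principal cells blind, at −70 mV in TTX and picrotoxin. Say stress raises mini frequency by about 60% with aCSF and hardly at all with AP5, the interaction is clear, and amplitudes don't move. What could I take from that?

Miniature current recording is usually interpreted on the assumption that the tissue is healthy and its synapses have not been altered by the preparation. Here the slices come from cannulated brains, so damage or gliosis could change mini frequency or the response to stress. However, the guides end 1 mm above the BLA, the injectors are fine, 0.1 µL/min is a gentle rate, and ten days pass before recording. Every group also receives the same surgery and infusion. To explain the result, injury would have to be selectively worse with AP5, and the 60% rise with aCSF shows that cannulated tissue still responds to stress. The unstressed AP5 group tests for a lasting effect of the drug itself.

Local infusion also relies on the target being large enough to contain most of the dose. The rat BLA is a standard target for 0.5 µL, and the roughly 5 mM solution should give substantial blockade even after dilution. Some spread to neighbouring amygdala nuclei is possible, which limits anatomical precision slightly without undermining the comparison. The drug will be long gone by recording, so it cannot be suppressing the measured currents directly.

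Finally, the recording relies on events being resolvable at the soma. BLA principal cells meet that requirement, and at −70 mV in TTX and picrotoxin the events will be mainly AMPA receptor currents. Unchanged amplitudes make it unlikely that the frequency rise simply reflects larger events crossing the detection threshold.

The result would support the conclusion that NMDA receptor activation in the BLA region, during or shortly after a single stress episode, is required for the increase in miniature excitatory current frequency seen ten days later in male rats. The pattern fits more functional synapses or higher release probability, with no detectable change in quantal size. Spine counts and paired-pulse measurements would help distinguish those mechanisms, but the main conclusion stands without them.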